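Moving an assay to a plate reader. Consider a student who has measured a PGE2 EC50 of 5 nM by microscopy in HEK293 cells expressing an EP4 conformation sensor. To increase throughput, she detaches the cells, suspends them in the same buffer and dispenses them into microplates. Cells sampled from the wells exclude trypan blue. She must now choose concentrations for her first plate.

She should centre the series on 5 nM as usual. Prostanoid receptors can lose affinity when cells are permeabilized or fragmented, and membranes would warrant planning for an EC50 some 10 to 30 times higher. That effect varies between laboratories and needs checking against intact cells. Here, however, dye exclusion shows that the plasma membranes remain sealed, so no allowance is needed. Seven half-log concentrations from 0.15 to 150 nM, plus vehicle, will serve. She then confirms the plateau, normalizes the responses and fits the curve.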